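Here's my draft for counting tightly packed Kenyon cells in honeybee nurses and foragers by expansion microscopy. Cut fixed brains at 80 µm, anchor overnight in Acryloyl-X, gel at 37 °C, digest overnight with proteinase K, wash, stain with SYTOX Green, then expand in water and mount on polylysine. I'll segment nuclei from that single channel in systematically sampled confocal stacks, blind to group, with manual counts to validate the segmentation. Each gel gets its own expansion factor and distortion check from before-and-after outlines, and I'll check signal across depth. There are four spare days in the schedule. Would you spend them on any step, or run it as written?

Kenyon cell bodies are small and leave little cytoplasm between neighbouring nuclei, so the count depends on keeping a clean DNA signal while pulling those nuclei apart. Roughly fourfold expansion should help considerably, and a single nuclear channel is a reasonable basis for segmentation where position within and around the calyces identifies the cells.

Could the digestion destroy the signal? Proteinase K would threaten a protein label, but the target here is genomic DNA, which is long enough to stay entangled in the gel. SYTOX Green goes on after gelation and digestion, so it meets neither the polymerisation radicals nor the digestion buffer. An additional nucleic acid anchor would have little to contribute.

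What about expanding in water after staining? The dye is not covalently attached, and some loss is possible. However, it binds DNA tightly, and low ionic strength generally favours the binding of a cationic dye. Counting also needs only distinguishable nuclei, so modest dimming is tolerable. Poor penetration is unlikely in a digested 80 µm section, and the planned depth check would reveal either that or optical losses deeper in the gel.

Uneven expansion could matter more, particularly if nurse and forager tissue swelled differently and made equal densities look unequal. But brain sections are soft, overnight digestion is a thorough treatment at this thickness, and every gel has its own expansion factor and distortion check. Polylysine addresses drift during the stacks.

Outlines cannot show whether two adjacent nuclei have been merged by the software. That is the error most likely to affect this tissue, and it is exactly what the manual counts test. Systematic sampling guards against choosing the clearest fields, while blinding keeps expectations about the groups out of the judgement.

Would four more days buy anything? Longer anchoring or digestion would address no evident weakness, and a separate pilot would largely repeat measurements already built into the experiment. I would run it as written.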